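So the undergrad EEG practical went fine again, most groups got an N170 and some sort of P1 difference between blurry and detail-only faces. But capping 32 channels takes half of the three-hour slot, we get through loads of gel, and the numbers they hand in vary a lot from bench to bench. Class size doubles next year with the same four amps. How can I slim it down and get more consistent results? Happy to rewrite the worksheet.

Drop to PO7, PO8, Oz, P7 and P8, plus reference, ground and one blink channel. That should take about 20 minutes and a quarter of the gel, allowing two 90-minute sittings with spare caps.

For consistency, I'd put these in the worksheet:

- Fix the reference (say Fz, since an average reference won't work here), viewing distance and screen brightness.
- Have a demonstrator check impedances, then collect about 80 trials per condition.
- Supply one script with fixed filtering and rejection, reporting mean amplitudes for P1 (PO7/PO8) and N170 (P7/P8, about 140 to 190 ms).
- Ask for condition differences and pool them, since individuals really do vary.

Detail-only faces can go negative at O1, O2 and Oz, so keep those out of the P1 measure. This varies between setups, as does which P1 is earlier or larger, so pilot it with your new reference. Check that both conditions peak positively at PO7/PO8, and fix one window covering both peaks. Keep that recording for benches whose data fail.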